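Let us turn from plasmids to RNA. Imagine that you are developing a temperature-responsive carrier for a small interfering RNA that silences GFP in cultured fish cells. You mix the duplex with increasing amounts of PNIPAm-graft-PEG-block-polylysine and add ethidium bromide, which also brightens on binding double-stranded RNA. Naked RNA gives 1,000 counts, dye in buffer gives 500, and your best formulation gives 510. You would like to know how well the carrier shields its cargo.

Many of you have already calculated that 2% of the signal remains. But what would that well read if we left out the RNA? You assumed 500. These copolymers can quench ethidium on their own, perhaps by a quarter, which would put the floor at 375. Your 2% would become 27%. The shift is so large because background accounts for half of your reference reading.

So for every carrier concentration, make a companion well without RNA, keeping the dye, buffer, timing and temperature the same. Read it on the same plate and subtract it from its sample. Divide by naked RNA minus plain dye, since neither of those contains polymer, and multiply by one hundred.

Please do not borrow my quarter. The evidence for it is slim, and you can find your own value as one minus the ratio of the companion well to plain dye.

What you end up with is an approximate measure of how accessible the RNA is to dye. Use a gel to verify binding, and light scattering to judge compactness.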